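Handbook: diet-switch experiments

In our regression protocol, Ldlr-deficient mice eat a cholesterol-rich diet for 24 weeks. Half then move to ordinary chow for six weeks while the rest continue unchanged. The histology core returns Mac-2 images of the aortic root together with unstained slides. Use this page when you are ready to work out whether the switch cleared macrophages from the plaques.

1. Stain three to five spare sections per mouse for CD68, Mac-2 and nuclei, because many macrophages in old plaques lack Mac-2.
2. Judge clearance by CD68. Withdrawing cholesterol can increase the proportion expressing Mac-2, keeping that signal steady even as macrophages disappear.
3. Count over the full plaque and divide cells bearing both markers by all cells bearing CD68. This shows how much of the population Mac-2 detects in each mouse.
4. Plot that fraction in its own panel, so readers can distinguish altered phenotype from altered abundance.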